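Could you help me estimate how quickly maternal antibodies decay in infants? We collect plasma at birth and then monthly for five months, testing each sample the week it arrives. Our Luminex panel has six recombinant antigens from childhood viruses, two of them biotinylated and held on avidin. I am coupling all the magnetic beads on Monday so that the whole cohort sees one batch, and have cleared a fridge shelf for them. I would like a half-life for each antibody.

Freeze Monday's beads at −80°C in single-run aliquots as soon as they are blocked. Weeks in the fridge can raise or lower signals, especially from avidin-captured antigens. Your beads would age alongside your infants, biasing each half-life differently, so no plate-wide factor could repair it.

Suspend each region in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, without glycerol. Allow 60,000 beads per region per 96-well plate, make spares and exclude light.

Refrigerate one set. After 24 hours, compare it with a thawed set using triplicate dilutions of serum positive for all six antigens. Look for overlapping curves and a between-condition coefficient of variation below about 10%. Couple any failing antigen fresh in smaller batches.

Each week, thaw, resuspend and pool one set, and never refreeze it. Chart freshly thawed control serum from every plate by antigen, since the six-month frozen limit rests on one laboratory's practice.

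If controls hold steady, regress the natural log of antibody concentration on age, accounting for repeated sampling. Half-life is −ln(2)/slope.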